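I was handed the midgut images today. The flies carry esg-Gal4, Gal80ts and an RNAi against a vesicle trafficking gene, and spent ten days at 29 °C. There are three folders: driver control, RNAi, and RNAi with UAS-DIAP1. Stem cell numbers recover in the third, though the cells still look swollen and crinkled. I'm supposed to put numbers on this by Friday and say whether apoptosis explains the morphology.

There is no folder for DIAP1 by itself. That matters because DIAP1 can enlarge these stem cells even when their number stays normal. Since big cells are more crinkled in every genotype, the third folder could look this way even if the RNAi defect were fully rescued.

So I need that cross, imaged with age-matched flies of the other three genotypes. Friday's answer will be provisional.

Once I have it, I'll start with area distributions. I can argue for apoptosis-independent growth only if RNAi plus DIAP1 exceeds DIAP1 alone. If they're alike, the question stays open.

For crinkling, I'll plot form factor, 4π × area/perimeter², against area, keeping aspect ratio beside it to catch elongation. Could I just subtract the DIAP1 mean? That is unsafe, because the RNAi may strengthen the dependence on size. I'll instead take similarly sized cells and run Mann–Whitney tests on gut medians, setting the combination against DIAP1 for persistence and against RNAi for rescue. I should also shift the size limits, list cell counts and keep the unadjusted comparison.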